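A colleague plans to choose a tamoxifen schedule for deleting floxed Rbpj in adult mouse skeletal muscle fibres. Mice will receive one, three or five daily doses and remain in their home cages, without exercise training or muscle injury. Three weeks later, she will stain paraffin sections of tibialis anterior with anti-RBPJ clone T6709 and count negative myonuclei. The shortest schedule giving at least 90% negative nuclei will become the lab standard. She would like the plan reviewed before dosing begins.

The decision rule works only if undeleted myonuclei stain, and the plan does not establish that. In resting adult mouse heart, T6709 is close to blank even though RBPJ is present. It becomes strong after injury, while staining for total RBPJ remains similar. If the clone depends on RBPJ being in its Notch-activated complex, quiet muscle fibres could be blank too. Every schedule would then pass, and she would select a single dose however little it deleted.

Skeletal muscle might escape the problem, and the clone has not behaved alike in all laboratories. She should settle the matter on her own sections before dosing the cohort.

1. Take adjacent sections from resting, Cre-negative floxed muscle. Stain one with T6709 and another with a total-RBPJ antibody. Cell Signaling's rabbit monoclonal is a reasonable starting choice, subject to the controls below.
2. For the rabbit antibody, use pH 9 heat retrieval and 5% BSA blocking, followed by primary at 1:300 or 1:2,000 overnight at 4 °C.
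3. Run no-primary slides and known Rbpj knockout cells alongside. Require clear staining of control myonuclei and loss of signal in the knockout cells. Drop T6709 unless it meets both conditions.
4. Outline the fibres with dystrophin and score only nuclei inside that boundary, so that untargeted neighbouring cells do not count as failed deletions.
5. Add Cre-negative littermates to each dosing group, process all sections together, and score them blind.
6. Estimate loss in each mouse as 1 − (its positive fraction ÷ the matched control positive fraction). This avoids crediting tamoxifen with nuclei that would have been unstained anyway, and it is meaningful only when controls stain well.

I recommend holding the injections until an antibody has passed step 3, then adopting the shortest schedule that reaches 90% corrected loss with that antibody.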